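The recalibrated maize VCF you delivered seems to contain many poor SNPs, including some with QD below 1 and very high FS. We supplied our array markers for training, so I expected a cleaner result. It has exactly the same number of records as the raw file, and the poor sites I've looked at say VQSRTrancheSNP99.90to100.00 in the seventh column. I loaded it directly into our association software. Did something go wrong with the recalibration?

What you describe is the expected output of a successful recalibration. It labels poor sites in the seventh column (FILTER) and keeps every record, which is why the counts match. VQSRTrancheSNP99.90to100.00 marks the worst-scoring group, the sites you would have to accept to recover the last 0.1% of the truth markers. Those SNPs were correctly rejected, but your association software has probably loaded them regardless.

1. Make a file containing only passing sites with `bcftools view -f PASS -Oz -o maize.pass.vcf.gz recalibrated.vcf.gz`, then index it with `bcftools index -t maize.pass.vcf.gz`. Add `-m2 -M2 -v snps` to the first command if you want only biallelic SNPs, as most association analyses do.
2. Count the labels in the original with `bcftools query -f '%FILTER\n' recalibrated.vcf.gz | sort | uniq -c`. This shows how many sites passed and how many fell in each tranche. A dot means the record was never assessed, as happens to indels when only SNPs are recalibrated.
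3. Look at QD and FS in the new file. Sites with QD below 2 or FS above 60 should now be rare.
4. Apply your usual association filters, because PASS judges the site and not individual genotypes. Minor allele frequency of at least 0.05 and missingness below 10 to 20% are common starting points. If these are inbred lines, also remove sites with more than about 10% heterozygotes, which in maize often reflect collapsed duplicated sequence.
5. Rerun the association, including the kinship matrix and principal components, since any calculated from the full file included the rejected sites.

If a few poor sites remain, it is reasonable to remove them with those same QD and FS thresholds. If many remain, the cutoff is too lenient for your data, and rerunning ApplyVQSR with --truth-sensitivity-filter-level 99.0 will tighten it without retraining, at the cost of some real SNPs. Keep the original file so that you can revisit that choice. If that isn't enough, drop any array markers with QD < 2, FS > 60, MQ < 40 or SOR > 3 in the raw calls from both training and truth and retrain, since poorly called markers teach the model to accept similar sites.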